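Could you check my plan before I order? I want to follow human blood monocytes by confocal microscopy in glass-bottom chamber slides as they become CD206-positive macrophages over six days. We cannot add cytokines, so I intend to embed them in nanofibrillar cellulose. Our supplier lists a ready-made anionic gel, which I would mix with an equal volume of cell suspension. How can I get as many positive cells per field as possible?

Order phosphorylated nanofibrils instead. Catalogue anionic gel is usually carboxylated and could cost you about half your positive cells, while sulfated gel does worse. The chemical group matters even when charge and stiffness are similar.

Drop the equal-volume mix too, since it halves the solids and softens the gel. Start at 0.5% (w/v), blend one part 10× PBS into 19 parts gel, then fold one part concentrated cells into 20 parts of that. Load the chambers and cover with medium. Supporting evidence is limited, so first stain a pilot slide alongside unstimulated and M-CSF/IL-4 controls.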